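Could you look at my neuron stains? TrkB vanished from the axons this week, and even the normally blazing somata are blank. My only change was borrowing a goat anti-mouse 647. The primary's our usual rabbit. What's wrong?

The borrowed secondary is almost certainly the problem. Your primary was raised in rabbit, and goat anti-mouse won't recognise it, which explains why even the somata are blank. You need an anti-rabbit secondary.

You can probably rescue the same samples, because the primary should still be bound. If they're mounted, soak the coverslips off in PBS without forcing them. Wash three times for five minutes, block for 30 minutes, and add your usual anti-rabbit at its normal dilution, typically 1:500 for an hour at room temperature in the dark. Wash, remount and image with your old settings. If you also used a mouse primary, it will now carry 647, so choose another channel for TrkB.

Try one sample first. If it comes back weak, repeat the primary overnight at 4°C, followed by the anti-rabbit.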